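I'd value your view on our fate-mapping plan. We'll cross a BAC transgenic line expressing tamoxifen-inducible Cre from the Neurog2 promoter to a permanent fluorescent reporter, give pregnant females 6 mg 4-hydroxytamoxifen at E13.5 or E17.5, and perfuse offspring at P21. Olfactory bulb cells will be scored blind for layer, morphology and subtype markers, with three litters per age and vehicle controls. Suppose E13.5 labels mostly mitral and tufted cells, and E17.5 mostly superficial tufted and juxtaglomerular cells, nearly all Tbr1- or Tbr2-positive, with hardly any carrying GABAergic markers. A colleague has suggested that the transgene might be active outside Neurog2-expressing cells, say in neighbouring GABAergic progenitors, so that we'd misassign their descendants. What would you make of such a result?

Inducible fate mapping works most simply in stable cell populations, where the driver is faithful and the animal tolerates induction. Neurog2 expression is transient, but that suits a pulse label: it marks cells near their final division over roughly a day.

A BAC could be expressed ectopically. However, appreciable activity in GABAergic progenitors would permanently label many granule and periglomerular interneurons. Hardly any labelled cells carry GABAergic markers, and nearly all express Tbr1 or Tbr2, so the colleague's mechanism can contribute very little.

Tolerance transfers less well from non-pregnant adults. A 6 mg dose is high and can cause fetal loss or failed delivery, so a dose pilot and readiness for caesarean delivery and fostering are sensible. This threatens the yield of pups, but would hardly create the observed subtype pattern.

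The result would support the straightforward reading: cells expressing Neurog2 at these ages give rise almost entirely to glutamatergic bulb neurons, shifting from mitral and tufted cells at E13.5 to superficial tufted and juxtaglomerular cells at E17.5. Clean vehicle controls would tie that labelling to the pulses.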